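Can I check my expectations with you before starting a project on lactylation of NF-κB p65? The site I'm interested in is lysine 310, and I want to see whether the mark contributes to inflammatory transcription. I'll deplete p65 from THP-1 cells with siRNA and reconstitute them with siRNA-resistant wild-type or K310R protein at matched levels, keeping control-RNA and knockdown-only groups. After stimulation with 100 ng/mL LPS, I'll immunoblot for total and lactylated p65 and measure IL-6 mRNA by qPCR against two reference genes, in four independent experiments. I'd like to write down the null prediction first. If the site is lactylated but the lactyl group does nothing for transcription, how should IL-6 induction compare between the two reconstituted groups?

My first instinct is that an inert lactyl group means equal IL-6 induction, but I need to check what the substitution actually removes. The lysine-to-arginine approach is familiar from work on acetylation and ubiquitination, where it keeps the positive charge while preventing modification. It isolates one mark only if that mark is the sole functionally important thing happening at the residue. Does K310 meet that condition?

It doesn't. K310 is a major p300/CBP acetylation site on p65, and its acetylation supports full transcriptional activity, partly by recruiting BRD4. Arginine prevents acetylation along with lactylation. Could that loss be too small to matter here? It would require IL-6 induction to be nearly independent of K310 acetylation, which is unlikely for a strongly coactivator-dependent NF-κB target after LPS. Even a small acetylated fraction can matter if it is the fraction working at promoters. Matching protein levels won't correct this, and the lactyl signal will fall in the mutant whether or not the mark does anything.

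I also wonder about SETD6 methylation of K310, which restrains p65 and would be lost too. That could offset some of the deficit, but it acts mainly on basal activity and is relieved on stimulation, so I wouldn't expect the effects to cancel.

So I would write the null prediction as lower IL-6 induction with K310R than with wild type, probably still above knockdown alone, with the size of the gap uncertain. That is also what you would expect if lactylation promoted transcription, so this comparison tests the residue without isolating the mark. I would add an acetyl-K310 blot, check both modification antibodies for cross-reactivity, and vary lactylation in both reconstituted groups while confirming that acetylation holds steady. Since lactate manipulations have broad effects, stronger evidence would come from comparing site-specifically lactylated, acetylated and unmodified p65 in a defined transcription assay.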